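Diluting yeast before plating is meant simply to make survivors countable. Yet Candida albicans mutants unable to make trehalose die in the customary buffered saline, probably from osmotic shock, so colonies understate how many were alive. The general point is that a supposedly neutral step can act on cells and alter the quantity sought.

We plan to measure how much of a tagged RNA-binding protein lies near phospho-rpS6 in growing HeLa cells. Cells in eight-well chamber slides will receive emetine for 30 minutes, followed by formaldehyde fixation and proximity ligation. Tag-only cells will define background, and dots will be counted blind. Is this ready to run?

Here too a convenience step reaches live cells ahead of the readout, and their reaction could pass for normal biology. Emetine corresponds to the saline, and dots to colonies, although what may be lost is an association rather than a cell. The tag-only control cannot reveal that loss.

An irreversible block need not retain ribosome partners. On evidence from one protein, emetine lowers the signal and induces eIF2α phosphorylation, as does an hour of 200 µg/ml cycloheximide. Arrested initiation is probably responsible. Revise the plan first.

1. Replace emetine with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix promptly.
2. Add vehicle-only wells.
3. Blot parallel cultures for phosphorylated and total eIF2α.
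4. Proceed if background-subtracted dots roughly match vehicle and phosphorylation stays at baseline. Otherwise reduce or drop the drug.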